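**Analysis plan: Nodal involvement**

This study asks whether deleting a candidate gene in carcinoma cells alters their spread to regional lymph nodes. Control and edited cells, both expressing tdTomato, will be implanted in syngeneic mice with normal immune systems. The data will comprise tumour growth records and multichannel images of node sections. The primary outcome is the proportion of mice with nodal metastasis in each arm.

Arms will be compared at matched primary tumour size to separate spread from growth. A tdTomato-positive, CD45-negative definition is insufficient, because follicular dendritic cells lack CD45 and retain tumour-derived reporter irrespective of metastasis, obscuring group differences. Sections will therefore be stained for CD21/35 and IgD, and reticular signal on CD21/35-bright follicular networks will be excluded, as will macrophage puncta. Blinded readers will score the remaining intact, nucleated, reporter-filled cells against a prespecified cutoff. As supporting evidence comes from only one model, excluded network area will be reported separately to show its influence.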